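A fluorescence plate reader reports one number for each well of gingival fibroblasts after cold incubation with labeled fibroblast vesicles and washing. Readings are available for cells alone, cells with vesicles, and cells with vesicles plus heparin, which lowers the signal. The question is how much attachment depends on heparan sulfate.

Within the linear range, a well reads F = B + gNV, where B is background, g is signal per vesicle, N is cell number and V is vesicles bound per cell.

As a simple model, write V = H + aP. Here H is binding through heparan sulfate, P is potential binding elsewhere, and a is the fraction of P that the chains permit. Removing them leaves P, so the treated/mock ratio is R = P/(H + aP).

If H dominates, R falls below one. If H is negligible and a is one half, R equals two. Heparin could inhibit either route, so its effect cannot distinguish these cases. For fibroblasts, anticipate R around 2 to 2.5 whichever surface is stripped.

The procedure follows from this.

1. Digest cells with heparinases I and III (1.2 and 0.6 milliunits/mL, 37°C, one hour), and confirm removal by staining.
2. Fix gain using digested wells, and verify linearity across 0.1 to 5 times mock, since saturation pulls a large R toward one.
3. Calculate R from (F − B)/N, and report exp(mean(ln R)) over independent experiments.

The barrier's mechanism is unproven and reports conflict, so measure R in your own culture.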